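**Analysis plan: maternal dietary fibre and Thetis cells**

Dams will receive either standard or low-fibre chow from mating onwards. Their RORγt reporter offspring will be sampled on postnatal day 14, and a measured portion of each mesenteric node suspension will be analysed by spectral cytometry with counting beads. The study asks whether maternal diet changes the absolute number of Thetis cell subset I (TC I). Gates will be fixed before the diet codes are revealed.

**Population definition.** RORγt signal will play no part in identifying TC I. Their expression is low enough that conventional reporter gating would exclude two-fifths to a half of them, most of which also escape RORγt fate mapping.

From viable CD45+ singlets, we will remove Siglec-F-high events and those bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88, Ly6C or CXCR6. All remaining MHCII-high cells above the NCAM1 fluorescence-minus-one threshold will qualify.

**Primary outcome.** Qualifying events will be divided by the proportion of beads recovered and by the proportion of suspension stained. Diets will be compared on this total, with litter as the experimental unit.

**Secondary outcome.** Each animal's reporter-positive and reporter-negative shares will be tabulated, using a non-reporter mouse for the cutoff. No fixed multiplier will be applied to positive counts, because diet could shift expression alone.

**Quality control.** Positivity approaching 100% will trigger an audit for inherited RORγt gates. Because support for this definition comes from a single reporter, age and tissue, we will examine AIRE in reporter-negative cells under both diets and sequence them if doubt remains.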